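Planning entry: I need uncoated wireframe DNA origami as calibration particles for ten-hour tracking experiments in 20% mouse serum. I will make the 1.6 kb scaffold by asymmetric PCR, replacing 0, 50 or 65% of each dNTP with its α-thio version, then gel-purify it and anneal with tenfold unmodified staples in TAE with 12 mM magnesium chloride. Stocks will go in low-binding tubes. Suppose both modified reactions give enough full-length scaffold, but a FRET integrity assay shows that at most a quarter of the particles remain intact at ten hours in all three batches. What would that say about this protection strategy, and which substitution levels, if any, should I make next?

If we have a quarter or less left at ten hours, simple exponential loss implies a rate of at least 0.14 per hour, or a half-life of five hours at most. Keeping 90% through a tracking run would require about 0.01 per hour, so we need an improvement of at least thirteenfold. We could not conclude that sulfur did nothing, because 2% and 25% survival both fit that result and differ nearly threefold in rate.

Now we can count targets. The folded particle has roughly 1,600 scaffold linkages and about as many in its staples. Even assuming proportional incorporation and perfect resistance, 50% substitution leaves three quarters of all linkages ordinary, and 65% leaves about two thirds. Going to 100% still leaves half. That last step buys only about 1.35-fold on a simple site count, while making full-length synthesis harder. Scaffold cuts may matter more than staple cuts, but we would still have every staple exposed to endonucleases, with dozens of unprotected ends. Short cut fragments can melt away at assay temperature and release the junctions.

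None of this counting establishes that we had well-folded particles to begin with. Enough full-length scaffold tells us only that the polymerase coped. Could hundreds of sulfur linkages interfere with annealing? If so, gaps and loose strands might cancel the protection, and a smaller dose could outperform both modified batches. Microscopy before serum exposure would tell us.

Arithmetic will not supply that dose, which comes from limited experimental evidence on such origami. Folding is generally poor at 50% and already impaired around 35%, for reasons not firmly established. At about 15–20%, ten-hour survival tends to double to roughly half, even with every staple unprotected. Exposed staples therefore do not preclude a useful gain, although we should not expect 90% survival, and the optimum for our geometry is uncertain.

We would conclude that 50% and 65% probably overshoot and impair folding, and that scaffold protection remains worth pursuing. Make 15% and 20% next, with the same staples and a 0% control. Since misfolding remains the main risk, compare the particles by microscopy before repeating the serum assay.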